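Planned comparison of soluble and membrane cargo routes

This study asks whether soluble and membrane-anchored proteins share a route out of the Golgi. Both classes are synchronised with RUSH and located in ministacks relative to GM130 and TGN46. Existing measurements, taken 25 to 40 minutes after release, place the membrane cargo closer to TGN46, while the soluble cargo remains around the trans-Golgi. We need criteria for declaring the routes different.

The early gap will not qualify as evidence of different routes. Measured position equals Σfᵢxᵢ, with each location weighted by its fraction of cargo. Two proteins can both accumulate in the TGN yet read differently because one has more material still entering the cis cisterna.

The main comparison will be made after each cargo has left the ER, allowing at least 60 minutes and requiring detectable Golgi signal. We will score movement past a trans marker towards TGN46, and flag broad single-stack profiles as possible mixtures.

Two further tests will follow. Immuno-electron microscopy within the original window will give the percentage of label per cisterna and TGN in at least 16 oriented stacks, revealing any accumulation at both ends. A furin site in the soluble cargo will test whether secreted molecules are all processed while cellular ones remain mostly whole. Unprocessed protein in medium could mean bypass, inefficient cutting or lysis.

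We will conclude that a cargo crosses the TGN when the tests concur. Because outcomes differ among laboratories, investigators should validate this behaviour in the chosen cell line.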